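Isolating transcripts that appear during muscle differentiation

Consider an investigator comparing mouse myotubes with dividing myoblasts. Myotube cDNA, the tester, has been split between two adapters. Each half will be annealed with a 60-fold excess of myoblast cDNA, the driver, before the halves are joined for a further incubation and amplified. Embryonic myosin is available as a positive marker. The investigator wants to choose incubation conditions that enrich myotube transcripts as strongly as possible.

The usual approach is to extend the first incubation and change nothing else, expecting a smaller but cleaner library. Past about 18 hours, however, there may be no detectable library at all. Suppression PCR requires duplexes bearing both adapters, and these must assemble in the second incubation from single strands that the first has severely depleted.

A long first hybridization must therefore be paired with a more strongly driven second one. Denature the separate mixtures and anneal them for about 45 hours at 68 °C in 5% polyethylene glycol (PEG). Join them without melting the duplexes, and add one quarter of their combined volume of 55% PEG. The resulting 15% crowds the surviving strands enough for pairing to resume. Continue for 24 hours before dilution, end filling and nested amplification. Where the buffer cannot be altered, limit the first stage to about 8 hours.

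The time limit rests on narrow evidence and varies with input, complexity, salt and PCR sensitivity. Vary duration and PEG together, and adopt the reliably amplifying condition that best enriches myosin over shared transcripts.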